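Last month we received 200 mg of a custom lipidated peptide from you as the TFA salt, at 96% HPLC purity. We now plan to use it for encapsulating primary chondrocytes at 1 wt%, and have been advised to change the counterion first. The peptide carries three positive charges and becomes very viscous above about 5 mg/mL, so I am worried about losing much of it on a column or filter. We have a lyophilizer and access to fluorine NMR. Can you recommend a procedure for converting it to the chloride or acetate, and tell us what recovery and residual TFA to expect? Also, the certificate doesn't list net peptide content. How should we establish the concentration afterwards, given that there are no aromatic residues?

I'd convert it to the chloride by repeated lyophilization from dilute HCl, which needs no column or filter. Try 10 to 20 mg first.

- Dissolve at 1 to 2 mg/mL in water, adding 20 to 30% acetonitrile if needed and if your lyophilizer tolerates it.
- Add HCl to 10 mM, leave for about five minutes, then flash-freeze and lyophilize. Protect the pump with an acid trap.
- Repeat for three cycles in total, then lyophilize once or twice from water. Keep the same vessel throughout to limit losses.
- Confirm integrity by LC-MS, especially if the lipid is ester-linked and therefore more prone to hydrolysis.

Recovery of around 90% of the peptide is a reasonable expectation. The powder will also weigh less, since replacing three TFA counterions removes about 233 g/mol. Residual TFA below 1 wt% is realistic, though assemblies can retain it. Measure it before and after by fluorine NMR, near −75 ppm, with a trifluoroethanol standard and a relaxation delay of at least five times T1. Use a solvent that breaks up the fibers, such as deuterated methanol or DMSO, and add cycles if needed.

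Acetic acid is too weak to displace TFA efficiently this way. If you need acetate, stir dilute peptide with acetate-form strong anion-exchange resin for an hour, decant, rinse and lyophilize, accepting greater losses.

I can't access your batch records, so ask the supplier whether net content was measured. The 96% excludes water and counterions, and actual peptide content is often 70 to 85%. Send a weighed portion of the final powder for amino acid analysis, or use quantitative proton NMR with an internal standard. Either can calibrate HPLC peak area at 214 nm for routine checks.

Aliquot before the last drying, sterile-filtering while dilute if a small trial shows good recovery, and assay after that step. Before adding chondrocytes, check the pH of your 1 wt% stock and neutralize it, since it may still be acidic.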